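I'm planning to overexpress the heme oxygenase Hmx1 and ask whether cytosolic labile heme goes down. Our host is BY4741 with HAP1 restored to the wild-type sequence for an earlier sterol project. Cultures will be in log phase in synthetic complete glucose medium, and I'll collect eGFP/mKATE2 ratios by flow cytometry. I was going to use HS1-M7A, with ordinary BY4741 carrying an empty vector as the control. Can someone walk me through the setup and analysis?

Change the control, and measure your baseline before settling on M7A. Repairing HAP1 in this background lowers cytosolic M7A occupancy by roughly 30 percentage points. Against ordinary BY4741, your strain could look depleted even if Hmx1 did nothing. Against the proper control, you could miss real depletion, because M7A with functional Hap1 often starts below 10%. The usual 20-60% belongs to the unrepaired strain. Functional-Hap1 cells do sometimes reach 40%, so the genotype doesn't decide it.

1. Verify the repair, and put the empty vector in that same repaired host.

2. Make separate transformants with M7A and with the higher-affinity HS1.

3. For each sensor's empty reference, grow cells in 500 μM succinylacetone for 14-16 hours.

4. For its full reference, treat cells with 100 μg/ml digitonin, 1 mM ascorbate and 50 μM hemin at 30 °C for 30 minutes, then wash. Untreated HS1 is nearly saturated in ordinary BY4741, but need not be in yours, so it is no shortcut.

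5. Read untreated control cells and calculate occupancy as (R − R_empty)/(R_full − R_empty), where R is eGFP/mKATE2. Do it again on another day, since baselines vary.

6. Report occupancies, and assay total heme separately. A low reading does not by itself mean a shortage: the unrepaired strain has fuller sensors yet about a quarter less total heme.

Now choose. If both sensors read empty, check your references and total heme before going on. If M7A is separated from both limits by more than replicate noise, go ahead with it. If M7A is on its floor and HS1 is well loaded, your cells are behaving normally. M7A would still report a rise, but for your expected fall, try HS1 first. Its advantage is inferred from where it starts, so partly deplete cells with lower succinylacetone doses. If HS1 follows that depletion, use it for Hmx1.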